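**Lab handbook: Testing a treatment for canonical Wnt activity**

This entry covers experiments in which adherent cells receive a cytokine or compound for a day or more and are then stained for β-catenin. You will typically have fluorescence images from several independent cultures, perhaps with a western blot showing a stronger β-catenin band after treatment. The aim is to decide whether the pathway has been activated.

The stronger band is the detail that matters, because it suggests that overall abundance has changed. Protein accumulating throughout a cell brightens its nucleus too. In fibroblasts, TGFβ can increase both nuclear and dephosphorylated "active" β-catenin without inducing canonical transcription. Base your comparison on the nuclear:cytoplasmic ratio.

1. Include vehicle, secondary-only and positive controls, such as APC knockdown with its non-targeting siRNA. Real activation also stabilises cytoplasmic protein, so you need to see how far the ratio can move.
2. Segment nuclei on DAPI and cells on a whole-cell stain, which keeps outlines independent of β-catenin. Subtract the nucleus from the cell to define cytoplasm.
3. Measure mean β-catenin in both compartments, and take each background from secondary-only cells. Uniform background left in drags ratios towards one, particularly in dim cells.
4. Calculate **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)** per cell. This is the essential step, because division removes any proportional increase.
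5. Summarise within each independent experiment and compare with its own vehicle, since cells sharing a culture are not independent replicates.
6. Report both intensities with the ratio, because interpretation needs them. Increases in nuclear signal and ratio together support activation. Two brighter compartments with a flat or lower ratio mean accumulation without nuclear enrichment.
7. If spreading changes, repeat with a perinuclear cytoplasmic ring, as flattening can alter apparent intensity.
8. Confirm with AXIN2 or TOP/FOP in matched serum. LEF1, TCF7 and collagen I cannot substitute, because they can rise without activation.

Support comes mainly from one cell line at one time point, and other labs report mixed results, so validate steps 1 and 8 in your own cells. There is no established cutoff, and sensitivity to weak, transient or ligand-driven activation is unknown. The ratio does not report noncanonical signalling and can miss transcriptional inhibitors such as ICG-001.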